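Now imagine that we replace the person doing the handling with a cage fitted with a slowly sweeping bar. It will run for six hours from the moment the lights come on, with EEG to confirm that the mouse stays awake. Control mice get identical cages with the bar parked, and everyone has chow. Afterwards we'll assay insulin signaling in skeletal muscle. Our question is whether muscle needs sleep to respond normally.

Weigh the food and weigh the mice before you commit to those two groups. Do it over the same hours on two baseline days and on a trial run, in moving and parked cages alike.

Here's why. With gentle handling, mice can wind up about five percent lighter than normal without eating much more. Labs don't all find that, and intake can more than double instead. The weight loss is known in young, singly housed C57BL/6J males, so with a bar it's something to look for. Miss either change, and you may credit sleep with an effect of nutrition.

Do your mice eat extra? Give them only what controls eat, or empty both hoppers, and then weigh again. Do they lose weight? Then equal meals won't suffice. Try adding sleepers fasted to the same loss, using your EEG to see that they really sleep, or try supplemental food with diet-matched controls. Neither is guaranteed to isolate sleep, and weight tracks energy only loosely.

Take the muscle when the bar stops, and follow up the signaling changes that withstand those controls.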